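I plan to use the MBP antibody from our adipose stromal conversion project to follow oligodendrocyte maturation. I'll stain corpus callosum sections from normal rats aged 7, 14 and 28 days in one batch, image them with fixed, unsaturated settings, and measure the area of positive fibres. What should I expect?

Staining variation could imitate an age trend, but a single batch with fixed settings takes care of that. The other issue is letting one protein represent a cell type, which misleads when it is carried into material containing unsuspected positives. Your adipose cultures are such material: they start with some MBP, and Sox10 alone induces O4 without full conversion. There you need myelin-associated glycoprotein plus morphology, after three to four weeks at the earliest.

Normal developing white matter, however, is exactly where MBP's meaning is established. Positive fibres in the corpus callosum are axons being ensheathed by oligodendrocytes.

Expect little staining at day 7, a clear increase by day 14, and dense fibres by day 28. Go ahead with MBP alone, measure matched anatomical levels, average the sections within each rat, and read the rise as advancing myelination.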